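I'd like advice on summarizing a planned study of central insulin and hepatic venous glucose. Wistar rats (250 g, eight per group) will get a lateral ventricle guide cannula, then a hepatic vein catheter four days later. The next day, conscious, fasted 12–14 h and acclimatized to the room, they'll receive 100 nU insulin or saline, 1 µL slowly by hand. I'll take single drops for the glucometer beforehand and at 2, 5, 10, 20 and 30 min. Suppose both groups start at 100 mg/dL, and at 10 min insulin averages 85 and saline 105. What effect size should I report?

Handling an awake rat, injecting into its ventricle and sampling repeatedly can all raise glucose, particularly a day after surgery. Your saline group undergoes the same procedures, though, and its 5 mg/dL rise estimates their combined effect along with any drift over time. To account for the gap between groups, those procedures would have to affect one group about 20 mg/dL differently from the other. With the same volume, slow delivery and only a few drops taken from a 250 g rat, there is no good reason to expect that.

The insulin group changes by −15 mg/dL and the saline group by +5 mg/dL. The fall from baseline alone would therefore understate the treatment effect, because without insulin those animals would be expected to reach about 105.

Report that insulin lowered hepatic venous glucose by 20 mg/dL (about 1.1 mmol/L) relative to saline at 10 minutes. That is 20 percentage points of baseline, or about 19% below the concurrent saline mean. Give a 95% confidence interval from the individual rats' baseline-adjusted values, show both full time courses, and specify 10 minutes in advance if it is your primary endpoint. Describe the result as a concentration change, since hepatic glucose production would also require inflow and blood flow measurements.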